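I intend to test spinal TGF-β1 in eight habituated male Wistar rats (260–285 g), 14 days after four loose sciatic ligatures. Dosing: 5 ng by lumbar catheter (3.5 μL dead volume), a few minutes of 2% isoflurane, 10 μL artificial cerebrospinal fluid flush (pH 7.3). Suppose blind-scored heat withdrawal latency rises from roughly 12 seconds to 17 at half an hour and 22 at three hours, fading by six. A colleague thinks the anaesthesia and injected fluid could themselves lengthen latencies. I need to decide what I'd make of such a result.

Start with where the dose goes. Some of the 5 ng could stick to the tube or catheter, particularly without carrier protein, but the 10 μL flush is nearly three times the dead volume, so little solution should stay behind. Adsorption and spread along the cord would lower the local dose, which could weaken a response but would not create one.

The anaesthetic and fluid go in too, so your colleague's concern deserves sizing up. A few minutes of isoflurane is largely exhaled within minutes, and any sedation or paw cooling should be waning by half an hour. A small, near-physiological flush disperses quickly, and any pressure effect is greatest immediately. These might contribute to the 17-second reading. To explain the whole result, they would have to grow as their causes disappeared, nearly doubling latency at three hours, which is very unlikely.

Finally, the stopwatch records a movement, so weakness could pass for pain relief. Catheter injury would be unlikely to develop and resolve on this schedule, and checking gait and the opposite paw at the peak would expose a general impairment.

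I would read the result as a real, reversible reduction in heat hypersensitivity from TGF-β1, peaking around three hours, with the half-hour point the least secure. A matched vehicle injection under the same anaesthesia, ideally as a crossover, would confirm the attribution and refine the effect size. I would expect those latencies to stay near 12 seconds at three hours.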